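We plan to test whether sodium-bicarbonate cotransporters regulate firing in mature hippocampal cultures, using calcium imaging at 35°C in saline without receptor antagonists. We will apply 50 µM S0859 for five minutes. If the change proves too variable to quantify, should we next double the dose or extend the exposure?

Either choice still lets one inhibitor define one protein's contribution. If it disables a second influence on the readout, both get the same label. Catalase, used to remove honey's peroxide, can also weaken another antibacterial ingredient, so peroxide receives too much credit. Your second influence is synaptic inhibition, whose loss should increase firing and could masquerade as a transporter effect.

S0859 at your present dose can eliminate postsynaptic GABA-A responses within minutes, leaving glutamatergic currents working. Your next experiment should be to puff 30 µM isoguvacine onto voltage-clamped neurons in tetrodotoxin, before, during and after treatment. If conductance falls, match that block with gabazine and image again. Claim transporter involvement only if a manipulation that preserves GABA-A conductance, such as a verified knockdown, reproduces the change.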